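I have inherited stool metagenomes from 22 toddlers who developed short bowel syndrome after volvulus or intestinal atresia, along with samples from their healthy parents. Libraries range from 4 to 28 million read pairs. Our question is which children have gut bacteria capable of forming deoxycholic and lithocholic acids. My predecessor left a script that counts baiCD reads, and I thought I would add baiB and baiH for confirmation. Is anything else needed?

Those additions would give you false confidence. Together with baiA and baiF, your three genes can all register in short bowel samples that hold scarcely any of either acid. Each belongs to a large enzyme family, so they are probably wrong together for the same reason. Your answer should rest on baiE.

Start by replacing the script's database. You need all eight Bai proteins, decoy homologs, and representatives of Clostridium scindens, Dorea sp. AM58-8, Eubacterium sp. c-25 and the Oscillospiraceae groups CAG:103 and UBA11811. These Oscillospiraceae can contribute most of the baiE in human stool, so omitting them undermines every negative. Easing the identity requirement is a poor substitute, because distant baiE-like genes exist outside complete operons.

Next, keep matches of at least 80% identity over 30 residues as a first setting, and mark a gene present once two independent fragments support it. Print a grid of samples against genes to see which ones appear regardless of the others.

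Treat a child as positive when baiE comes with baiG or baiI, and make sure the five widespread genes are there too. Treat a child with no baiE, baiG or baiI as negative. Hold the rest as uncertain while you check alignments. Operons vary, and c-25 produces deoxycholic acid without a baiG ortholog, so baiE has the last word in a two-way classification.

Then qualify your small libraries. The expected fragment count is read pairs × carrier abundance × gene length / genome length. At four million pairs, a 0.1% carrier with a 3.5 Mb genome contributes about 0.6 fragments of a 500 bp gene.

Most parents should be positive, whereas nearly universal positives among the toddlers would suggest nonspecific matching. This scheme has a slim evidence base, so finish by measuring fecal bile acids in a subset, including any children with baiE but neither supporting gene.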